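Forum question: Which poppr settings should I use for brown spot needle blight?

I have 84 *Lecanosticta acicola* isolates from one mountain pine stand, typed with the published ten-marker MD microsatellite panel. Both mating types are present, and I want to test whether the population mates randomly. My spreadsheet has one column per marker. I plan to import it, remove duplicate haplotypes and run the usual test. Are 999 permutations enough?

Best answer: Yes, but import eight of those columns. In the reference assembly, MD11 sits inside MD1, and MD6 shares 66 nucleotides with MD10, so you have at most eight independent loci.

Each overlapping pair is inherited as a unit, while the permutations split it apart. Your observed index of association, r̄d, can therefore exceed the shuffled values even if mating is random. With ten equally variable markers, two fully redundant pairs contribute about 2/45, or 0.04. That is a calculated figure, and incomplete association would give less.

Choose MD1 or MD11, and MD6 or MD10, preferring clear peaks, then fewer missing calls, then higher diversity. Keep the other six. Now reassign haplotypes, check that `genotype_curve` reaches a plateau, and apply `clonecorrect`. Run `ia(x, sample = 999)` on the full and corrected sets, with the corrected one as your main result.

Finally, swap in the two markers you left out. The verdict should hold. Significance that requires both members of a pair points to redundancy, whereas association that survives could reflect clonality, mixed lineages or recent admixture.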